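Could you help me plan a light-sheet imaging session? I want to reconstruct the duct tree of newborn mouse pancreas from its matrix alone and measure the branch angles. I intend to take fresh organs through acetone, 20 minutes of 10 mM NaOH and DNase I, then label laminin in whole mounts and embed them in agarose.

Angles measured that way would describe a collapsed tree. Even with so little alkali, this procedure makes newborn mouse pancreas slump and leaves gaps in its basement membranes. Agarose will merely hold the distorted shape.

Crosslink each organ straight after dissection. Shake it gently at room temperature for 5 minutes in 0.1 M MES, pH 4.7, containing 5 mM EDC, a carbodiimide. Rinse with water and continue into your acetone step. The cells remain removable, and the architecture and basement membranes stay native-like. Build your reconstructions from these pretreated organs.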